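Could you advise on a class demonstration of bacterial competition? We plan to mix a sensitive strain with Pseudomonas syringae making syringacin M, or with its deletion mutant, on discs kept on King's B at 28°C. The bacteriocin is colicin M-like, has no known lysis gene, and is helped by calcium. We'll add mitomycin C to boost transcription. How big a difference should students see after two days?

Your plan increases how much is made, but leaves open how it reaches the place where it acts. When transport is limiting, extra production achieves little. Cell biologists meet this with Hsc70, which restrains a transcription factor in the nucleus: without its import carrier, even a surplus sits mainly in the cytoplasm, away from that job.

Your bacteriocin probably sits inside the producers in much the same way. Expect little or no difference between the mixtures, and a class that wrongly decides it is useless.

Induction alone isn't enough. What works is drying the established mixture to free the protein, then letting survivors regrow. Omit the mitomycin C, and grow the discs for 16 hours on a soft overlay containing 1 mM CaCl₂. Move them to an empty, open dish in a sealed box holding saturated MgCl₂ for 4 hours, then place them unrinsed on fresh overlays until hour 48. The evidence covers only one strain pair, so rehearse with yours. Have students compare producer with mutant mixtures, both dried and undried, expecting a gap only in the dried pair.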